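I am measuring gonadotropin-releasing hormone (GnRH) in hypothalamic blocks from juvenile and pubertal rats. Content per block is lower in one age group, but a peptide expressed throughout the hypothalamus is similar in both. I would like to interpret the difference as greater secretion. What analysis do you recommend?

Verify the median eminence first. It holds much of the GnRH and tears away easily during brain removal, so unequal damage between ages could resemble secretion. Your widespread peptide would barely change, because it does not share GnRH's concentration there.

Inspect each block before extraction, exclude those lacking an intact median eminence, and report exclusions by age. Compare whole and deliberately trimmed blocks at one age to measure the artifact, and test secretion directly. Without completeness records, report recovered amounts, acknowledge possible tissue loss, and calculate no percentage released.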